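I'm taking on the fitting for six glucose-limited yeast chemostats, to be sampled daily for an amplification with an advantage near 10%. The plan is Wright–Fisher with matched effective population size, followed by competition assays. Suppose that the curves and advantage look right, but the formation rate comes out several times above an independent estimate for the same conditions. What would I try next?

I could add vessels or lengthen the fitting, but every rerun would inherit the same untested framework. When a framework is slightly false, its shortfall gets assigned to something else. Crystallographers who force an enzyme's freshly made product into its relaxed pose are left with spare electron density, which can pass for a reaction intermediate.

My forced pose is a population that advances in whole generations, without nutrient limitation or start-up. My false intermediate would be surplus amplification events. With selection around 0.1, Wright–Fisher inflates chemostat formation rates three- to fivefold while preserving the advantage and a good fit. I might wrongly discard the independent estimate.

So next I'd simulate our chemostats from inoculation, with nutrient-dependent division, washout and known mutation rates, and fit those trajectories with both models. Testing Wright–Fisher on its own simulations would hide the trouble. I'd record interval coverage and the ratio of estimated to true rate, then report the chemostat fit to our data, or divide the Wright–Fisher rate by that ratio.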